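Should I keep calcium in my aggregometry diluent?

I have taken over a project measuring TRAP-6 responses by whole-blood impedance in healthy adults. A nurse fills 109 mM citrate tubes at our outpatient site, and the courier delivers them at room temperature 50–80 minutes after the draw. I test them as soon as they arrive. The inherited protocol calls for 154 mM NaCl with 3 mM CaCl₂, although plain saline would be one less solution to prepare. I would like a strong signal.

**Best answer:** Yes, keep it. Calcium can work against you when citrated blood is tested within about five minutes of collection. At that stage, its TRAP response is down by around 30%, and plain saline appears to do better. Your tubes are already 50–80 minutes old on arrival, so they are past that early period and inside the preferred 30–120-minute window. Here calcium should give the stronger response, as you would ordinarily expect. Continue mixing 300 µL of the warm calcium diluent with 300 µL of blood, and note the draw and test times.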